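Researchers who want to know where small blood clots end up inject labelled ones into rats and examine the brain. The appointment matters: clots that plug vessels in the first hour can be gone by the next day, leaving an apparently empty search.

Cell biologists can miss their quarry in seconds. A protein called PP7 hops on and off its RNA target, for reasons unexplained, and leisurely time-lapse imaging overlooks most landings. No common mechanism is implied, only an event shorter than the wait to see it.

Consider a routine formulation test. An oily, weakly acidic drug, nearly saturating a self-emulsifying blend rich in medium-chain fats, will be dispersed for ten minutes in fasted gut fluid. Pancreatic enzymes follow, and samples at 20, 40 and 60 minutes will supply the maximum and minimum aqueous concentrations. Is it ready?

Those first twenty minutes are the blind interval, and a brief loss of drug is the clot or landing that could go unseen. The reported minimum would be too reassuring.

Formulation science supplies the specifics. Aqueous drug can be most abundant before digestion, while carried in fine droplets, and scarcest just after it begins, when drug sinks into a temporary dense oil and precipitate. Some then returns. The schedule could thus miss both extremes. Add one sample immediately before the enzymes and another about five minutes after, block the lipase at once, and centrifuge both under the same conditions.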